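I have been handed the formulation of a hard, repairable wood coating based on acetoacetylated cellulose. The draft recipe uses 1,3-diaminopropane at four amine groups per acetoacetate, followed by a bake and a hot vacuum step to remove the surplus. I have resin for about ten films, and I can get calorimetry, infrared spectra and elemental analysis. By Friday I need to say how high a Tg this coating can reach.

A film's Tg reflects how many diamines end up joining two chains. A generous feed leaves many attached at one end, and stripping normally turns those into bridges through transamination. With a long diamine, I could therefore measure one overfed film and call it the plateau.

Here, though, three spacer atoms plus three makes a six-membered ring. The loose amine can apparently add to its own enamine, giving an aminal that uses up a site without crosslinking and withstands hot vacuum. The draft recipe may land well past the maximum, and casting thinner would not rescue it.

My priority is to change the feed. I will cast at 0.8, 1.0, 1.2, 1.5, 2.0, 2.5 and 4, expecting the best Tg around 1.0–1.2. Two films with a long ether diamine, at 1.2 and 4, will be controls.

Nitrogen content could look stoichiometric even in a poorly linked film, so I will compare swelling. The ring explanation is only probable and may not carry over to cellulose. I will check whether stripped, overfed films regain the 1739 cm⁻¹ ester band without the 1714 cm⁻¹ ketone band.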